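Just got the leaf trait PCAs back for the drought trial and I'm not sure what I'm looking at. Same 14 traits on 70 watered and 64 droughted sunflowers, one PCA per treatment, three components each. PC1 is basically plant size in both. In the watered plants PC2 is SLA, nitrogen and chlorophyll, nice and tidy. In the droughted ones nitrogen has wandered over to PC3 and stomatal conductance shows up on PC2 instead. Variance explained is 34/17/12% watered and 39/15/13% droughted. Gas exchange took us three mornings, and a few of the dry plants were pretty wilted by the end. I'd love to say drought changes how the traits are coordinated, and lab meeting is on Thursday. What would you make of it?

I wouldn't claim altered coordination yet. PC2 and PC3 explain similar variance, especially under drought (15% and 13%), so with 64 plants they can easily mix by chance.

Before Thursday, Procrustes-rotate the droughted loadings onto the watered ones. If nitrogen and conductance fall into line, you mostly have the same structure on different axes. Then standardize traits within treatment, shuffle treatment labels 1,000 times, and see whether your two correlation matrices differ more than the shuffled pairs.

Also plot conductance against morning and measurement time, marking the wilted plants. If it drifts, adjust for timing, and check the result without those plants.

Unless a difference survives, I'd tell the lab that size dominates in both treatments and changed coordination remains unproven, then show the shifts in trait means.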